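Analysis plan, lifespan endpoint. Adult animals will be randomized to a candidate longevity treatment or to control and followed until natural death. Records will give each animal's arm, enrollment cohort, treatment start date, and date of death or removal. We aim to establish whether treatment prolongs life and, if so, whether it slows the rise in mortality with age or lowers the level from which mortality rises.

The primary results will be survival curves and the Cox hazard ratio. Any claim about aging rate will require an independent cohort, because the division of a benefit between slope and baseline can change sharply even when the hazard ratio repeats. One cohort's intervals omit that variation.

Within each cohort, we will fit the Gompertz hazard, h(t) = a·exp(bt), timed from treatment onset, with both parameters depending on arm. Baseline hazard, a, and doubling time, ln(2)/b, will be reported together with intervals. Opposing shifts in a and b will be flagged as possible compensation in the fit. Sensitivity checks will comprise Kaplan–Meier overlays, delayed entry, and censoring of the longest lives.

Treatment effects on slope will be compared between cohorts using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), as will effects on log(a). We will classify the treatment only if effects recur with similar direction and size. How often such replication fails is unknown. If only one cohort is completed, we will report any survival benefit and leave it unclassified, regardless of significance.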